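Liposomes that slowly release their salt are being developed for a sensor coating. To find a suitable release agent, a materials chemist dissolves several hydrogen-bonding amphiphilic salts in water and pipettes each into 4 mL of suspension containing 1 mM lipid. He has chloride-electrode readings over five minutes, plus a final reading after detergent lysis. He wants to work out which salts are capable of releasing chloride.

Start with what produces the reading. Measured release includes background leakage and transport by whatever compound reaches the bilayer in a working form. Subtracting a blank removes the background, but leaves delivery and transport ability entangled. For self-associating salts this matters, because a water stock can give no significant efflux where a DMSO stock gives some.

To separate the two, change the delivery while holding dose and liposome batch fixed. Default to 5 mM in neat DMSO, pipetted straight into the stirred suspension, and repeat every aqueous negative that way.

The moles required equal the dose fraction times the moles of lipid, so:

Aliquot volume = (mol%/100) × lipid concentration × suspension volume / stock concentration.

Here, 10 mol% requires 80 µL. Since concentration can alter aggregation, reach higher doses with larger aliquots, until matched DMSO blanks leak.

This argument cannot predict the best solvent. With a pH-gradient readout, 95:5 water/ethanol can perform like DMSO, and nobody knows why the outcomes differ. Experience across laboratories is also uneven. Test all three solvents side by side, and state each result's stock solvent and concentration.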